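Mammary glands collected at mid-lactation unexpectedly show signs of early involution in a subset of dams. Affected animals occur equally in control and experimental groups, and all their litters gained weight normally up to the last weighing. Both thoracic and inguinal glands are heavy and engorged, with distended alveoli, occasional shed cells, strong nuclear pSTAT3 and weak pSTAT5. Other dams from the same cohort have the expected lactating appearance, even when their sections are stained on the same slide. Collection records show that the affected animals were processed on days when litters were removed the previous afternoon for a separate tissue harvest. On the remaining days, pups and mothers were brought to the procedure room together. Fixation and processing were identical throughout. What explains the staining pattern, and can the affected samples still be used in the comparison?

The affected dams were effectively force-weaned. Removing their litters the previous afternoon caused overnight milk stasis, which activates STAT3, reduces STAT5 signaling and starts cell shedding. This is the early, reversible phase of involution, and it explains the engorgement at both sites and the normal pup growth beforehand.

I would exclude these samples from the mid-lactation comparison for signaling, gene expression, cell death, morphology and gland weight. Their equal distribution between groups doesn't rescue them, because involution can mask a real difference and the groups may respond differently to weaning. Exclude by the recorded pup removal, regardless of staining, and report that criterion.

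Analyze the dams that stayed with their pups as your primary set, and add animals if that leaves too few. The separated dams remain useful as an exploratory early involution comparison if their separation times were similar, and for measurements that stasis won't change, such as genotyping. A model including separation status is a reasonable secondary analysis, but it can't recover their lactating values.

For future collections, keep the pups with the dam until euthanasia, harvest at a consistent time of day, and record the separation time. Schedule the pup harvest for the same session. If pups must be taken earlier, leave a standardized number nursing or substitute age-matched foster pups in both groups.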